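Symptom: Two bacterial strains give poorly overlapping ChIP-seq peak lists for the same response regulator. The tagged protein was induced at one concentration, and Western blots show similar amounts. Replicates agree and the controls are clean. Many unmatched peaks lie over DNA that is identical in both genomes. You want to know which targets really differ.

Possible cause: Equally abundant regulators can differ roughly fivefold in phosphorylation. Either strain can lose peaks as a result. For some regulators, less phosphorylation weakens promoter binding while adding peaks elsewhere, so a longer list does not mean greater activity.

Remedy: Repeat ChIP-seq on every strain at two doses in parallel, such as 50 and 200 ng/ml anhydrotetracycline, with replicates and untagged and uninduced controls. The dose that recovers sites in one strain may raise background in the other.

Confirm that protein increases. Run cold, unboiled extracts from each condition on Phos-tag gels beside a heated control, and divide shifted signal by shifted plus unshifted signal.

Using identical thresholds, call a site shared when each strain passes at either dose, and also report the doses separately. Compare individual enrichments against measured phosphorylation, treating promoter and non-promoter peaks separately. Widespread weak peaks that strengthen with induction suggest a global activity difference.

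Limits: Support is thin and laboratories' findings differ. Check your regulator by seeing which sites change in a kinase-deficient mutant of the more phosphorylated strain.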